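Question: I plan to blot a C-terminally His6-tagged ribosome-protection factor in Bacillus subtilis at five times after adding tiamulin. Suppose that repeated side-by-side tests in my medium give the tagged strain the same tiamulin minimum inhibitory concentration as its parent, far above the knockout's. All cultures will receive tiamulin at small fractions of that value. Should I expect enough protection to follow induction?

Best answer: You are relying on a tagged protein validated with one drug, which can be risky. An addition near a binding surface may interfere under conditions that the validation never covered. This tag, possibly because it sits against the ribosome, can reduce retapamulin resistance eightfold even when tiamulin resistance is normal. Someone extending the tiamulin result to its analogue could inadvertently stop growth.

That mistake needs an untested drug, and your experiment has none. You would have compared all three strains on the only antibiotic you will use, in the same medium. Expect ample protection, and go ahead with your dose series and five sampling times.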